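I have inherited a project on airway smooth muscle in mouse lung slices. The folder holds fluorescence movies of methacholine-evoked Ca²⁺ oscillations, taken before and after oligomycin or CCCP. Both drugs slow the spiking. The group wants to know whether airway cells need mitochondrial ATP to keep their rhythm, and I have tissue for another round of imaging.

These traces arise as IP₃ receptors repeatedly release stored Ca²⁺, so anything that disturbs release can slow them. Oligomycin stops mitochondrial ATP synthesis, but it also leaves the respiratory chain reduced, favouring reactive oxygen species (ROS) that can suppress oscillations. CCCP could produce a matching trace through depolarization. Their agreement therefore cannot establish a need for ATP.

What I chiefly need is vehicle, 1 µM oligomycin for 20 minutes and 1 µM CCCP, each with and without 10 µM MitoTEMPO, a mitochondrial antioxidant. I will calculate 1 − after/before for frequency and amplitude, then compare antioxidant and antioxidant-free groups directly, counting mice as replicates. I will also measure total ROS, since a superoxide probe alone could miss a rise.

Rescue of oligomycin alone would implicate ROS in its effect and suggest that CCCP works differently. Rescue of both could mean shared oxidation. If inhibition persists, I will verify that MitoTEMPO prevented the ROS rise, then measure ATP.

The evidence comes from arteries, and laboratories disagree, so my slices must show whether it applies to airways.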